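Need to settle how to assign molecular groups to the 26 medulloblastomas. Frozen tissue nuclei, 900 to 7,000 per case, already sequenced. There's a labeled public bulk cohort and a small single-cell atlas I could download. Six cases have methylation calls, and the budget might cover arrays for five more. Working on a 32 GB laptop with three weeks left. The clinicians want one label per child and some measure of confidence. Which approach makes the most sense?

I would pseudobulk each tumor, classify against the labeled bulk cohort, and save the arrays for uncertain cases. This runs comfortably on your laptop, and 900 nuclei is usually enough for the four main groups.

1. In the first few days, run QC one sample at a time and sum raw counts from malignant nuclei, identified by markers and inferred copy number. Pooling all nuclei does not reliably recreate bulk tissue, and normal cells can pull a tumor away from its group. Book the arrays and check DNA availability now, since turnaround could consume your three weeks.

2. Choose roughly 50 to 100 bulk markers per group that are also detected in your nuclei. Train a rank-based or gene-pair classifier, such as multiclassPairs, to reduce platform effects, and cross-validate it in bulk.

3. Resample each child's malignant nuclei and the marker genes about 200 times. Report the winning label, how often it wins, and its margin over the runner-up. Above 90% is a reasonable working threshold, though this measures stability rather than the probability of being correct.

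4. Check the six methylation cases without tuning on them. Malignant-only profiles may not classify better in every tumor type, so check all-nuclei profiles alongside them.

5. By the end of week one, send five for arrays, prioritizing Group 3/Group 4 ambiguities and WNT calls lacking monosomy 6 or a CTNNB1 mutation.

The atlas is most useful as a second opinion on mixed tumors, or as a fallback if bulk transfer fails your methylation check. Report unresolved cases as "non-WNT/non-SHH" or "indeterminate," as appropriate, and have any label affecting treatment confirmed by a clinically validated assay.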